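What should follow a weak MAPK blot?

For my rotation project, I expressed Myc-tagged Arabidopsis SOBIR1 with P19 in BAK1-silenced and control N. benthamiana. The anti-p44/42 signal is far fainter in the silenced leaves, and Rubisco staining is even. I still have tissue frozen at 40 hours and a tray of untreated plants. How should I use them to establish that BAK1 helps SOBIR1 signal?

Immunoprecipitate SOBIR1 from your frozen samples, starting with equal total protein, and compare its abundance. Expect less in the silenced tissue. Kinase-dead SOBIR1 builds up, but losing BAK1 has the opposite effect, which Rubisco staining cannot reveal. With less receptor present, a faint MAPK band cannot distinguish defective signalling from a lower dose.

Spend the untreated plants on interfering with BAK1 function. Pair SOBIR1 with a neutral construct, wild-type BAK1 and, separately, the untagged dominant negatives D416N and C408Y. Start at OD600 0.5 each, with P19 at 1, and tune the inoculum to equalise SOBIR1.

Run the Myc pull-downs on a gel and apply Pro-Q Diamond followed by Sypro Ruby. Relative phosphorylation is 100 × (sample Pro-Q/Sypro) ÷ (control Pro-Q/Sypro). Include kinase-dead SOBIR1 to judge background staining.

Your hypothesis gains support if the variants reduce both this value and cell death relative to wild-type BAK1 at similar receptor levels. That still leaves open which kinase acts first.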